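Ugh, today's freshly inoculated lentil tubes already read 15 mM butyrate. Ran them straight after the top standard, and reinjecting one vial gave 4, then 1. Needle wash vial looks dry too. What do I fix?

Fix the needle wash first. A fall from 15 to 4 to 1 mM in the same vial is classic carryover from the top standard, so your cultures are probably fine.

- Refill the wash vial with your method's solvent, prime if applicable, and confirm that washes are enabled.
- Inject the top standard and then three blanks. The first should be below your quantification limit.
- If carryover persists, clean or replace the syringe and liner on a GC, or the needle seat and rotor seal on an HPLC.

Then rerun the standards from low to high, two blanks, and everything injected since the wash may have dried out. Use fresh aliquots, since the needle may have contaminated the vials. Around 1 mM or less is plausible from the inoculum itself.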